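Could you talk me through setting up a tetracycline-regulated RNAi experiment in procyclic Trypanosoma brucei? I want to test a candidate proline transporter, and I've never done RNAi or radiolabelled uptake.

Use 29-13 cells, which express T7 polymerase and the Tet repressor. Grow them at 27°C in SDM-79 with haemin, 10% tetracycline-free serum, 15 µg/ml G418 and 50 µg/ml hygromycin. Keep glucose present, since proline dependence could otherwise kill your knockdown.

Clone a unique 400 to 600 bp fragment into a stem-loop vector, checking for matches to related transporters. The p2T7-177 vector is easier but leakier. Electroporate 10 µg of NotI-linearised plasmid into about 20 million cells, add the vector's drug next day (typically 2.5 µg/ml phleomycin), and clone in conditioned medium. Allow two to three weeks.

Induce three clones with 1 µg/ml tetracycline, count daily, and check RNA by qPCR at 48 hours, using primers outside the fragment. Include uninduced and tetracycline-treated parental controls.

For uptake, arrange radiation training and practise without label first. On day two or three, wash cells into PBS with glucose. Mix 10 million cells with tritiated proline, starting around 10 µM and 0.5 µCi per tube. Sample from 15 seconds to five minutes to find the linear range, stopping by spinning through dibutyl phthalate/mineral oil (7:1). Freeze the tubes, clip off the pellets, solubilise and count. Subtract blanks containing 10 mM unlabelled proline.

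If good knockdown leaves uptake unchanged, test the candidate in proline-uptake-deficient yeast, since redundancy can hide it.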